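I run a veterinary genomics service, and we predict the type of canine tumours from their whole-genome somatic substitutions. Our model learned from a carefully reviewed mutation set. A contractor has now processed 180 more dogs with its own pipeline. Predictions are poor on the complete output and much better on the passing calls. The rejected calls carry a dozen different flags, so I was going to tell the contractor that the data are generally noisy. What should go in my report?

Start by testing whether a single kind of false call causes most of the damage. Tabulate the 96 trinucleotide classes for rejected, passing and training calls, matched by tumour type. Rank the classes by their excess among rejected calls, favouring those raised in unrelated cancers. Then examine their surroundings in the dog reference genome, especially runs of one base.

A dozen flags need not mean a dozen important problems. Scattered mistakes tend to leave a tumour's pattern recognisable, whereas an error repeated in every dog can pull all the predictions in the same direction.

For each suspect, delete only its flagged calls, leave every other rejected call in, and rerun the unchanged model. Report the share recovered as (accuracy after deletion − unfiltered accuracy) / (filtered accuracy − unfiltered accuracy). Confirm the best candidate in dogs you set aside beforehand, and compare it with deleting equally many rejected calls from other classes.

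In human genomes that share can reach roughly four-fifths, but the evidence is narrow and may not transfer to dogs, so quote your own measurement. Keep all filters on for diagnostic work.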